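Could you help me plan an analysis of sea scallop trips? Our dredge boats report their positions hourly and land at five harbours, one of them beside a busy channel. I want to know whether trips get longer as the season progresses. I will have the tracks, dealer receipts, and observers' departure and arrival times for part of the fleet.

Most people would start by cutting the tracks at harbour polygons. For North Pacific pollock boats reporting half-hourly, about one trip in eight can lack an in-port record at one end, and a missed call fuses two trips. Your fleet's rate needs its own check.

Test the polygons against the observers' times, because receipt dates are too coarse. Keep them if they catch nearly every call and durations agree within two hours, which is two of your reporting intervals, allowing for travel to the dock.

Otherwise, compare reporting intervals at the failed calls with the rest. If reports arrived on schedule, correct the zones or, for brief stops, get more frequent positions. If errors fall in long silences, infer calls from distance to harbour, speed and gap length, tuned for each harbour. Keep the zone beside the channel small.

Fill missing end ports from date-checked receipts, rejecting any that require impossible speeds, and add travel time to the dock. Check these durations against the observers' times too, then fit your seasonal trend.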